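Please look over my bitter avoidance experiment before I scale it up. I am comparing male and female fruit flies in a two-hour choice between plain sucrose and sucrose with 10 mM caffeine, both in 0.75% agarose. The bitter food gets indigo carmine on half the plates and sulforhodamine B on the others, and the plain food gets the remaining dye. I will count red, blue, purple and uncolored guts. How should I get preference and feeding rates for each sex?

The standard approach is to swap dyes and average, and its weakness is that both dyes must stay visible in both foods. That fails with papaverine, which makes indigo carmine less visible over time, hiding meals and exaggerating avoidance. Papaverine therefore has to stay in the red food. Your bitter compound is caffeine, for which this problem has not been reported, so go ahead with the swap.

1. Use sulforhodamine B at 0.5 mg/mL and indigo carmine at 0.25 mg/mL. Give each sex equal numbers of plates with caffeine in red and caffeine in blue.
2. Alternate the food positions, and run both sexes and both dye arrangements side by side for the same two hours.
3. Sort the flies into your four color classes. Calculate participation as colored flies divided by all flies, and report it separately from preference. Require at least 50% for a plate to enter the preference analysis.
4. Translate colors into foods for each plate, then calculate (caffeine only − plain only)/(caffeine only + plain only + both). With red caffeine, this is (red − blue)/(red + blue + purple). With blue caffeine, reverse the subtraction. Negative values then mean avoidance on every plate.
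5. Within each sex, find the mean index for each dye arrangement and average the two means. This balances out a preference for either dye. Compare the sexes using plates as the replicates.

If you later add an unfamiliar compound, first mix each dye into food with and without its highest dose, and compare the colors when fresh and after the whole storage and feeding period. Feeding each dyed food alone and dissecting the guts will check detection as well.

For the present experiment, keep both sets of plates and interpret uncolored flies in the ordinary way, as having eaten too little to score.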